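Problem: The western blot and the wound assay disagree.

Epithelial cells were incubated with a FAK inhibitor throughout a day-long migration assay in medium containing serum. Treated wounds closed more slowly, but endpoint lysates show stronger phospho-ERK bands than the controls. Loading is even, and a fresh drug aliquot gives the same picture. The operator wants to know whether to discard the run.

Keep the run, because both observations may be correct. FAK inhibitor treatment can send ERK phosphorylation well above baseline while suppressing FAK phosphorylation and motility. In Caco-2 cells given PF-573228, this can begin inside an hour and remain evident at 24 hours. Results vary across cell types, with some showing a fall or no response, so establish the pattern under your own conditions.

1. Probe the existing lysates for pY397 and total FAK. A reduced ratio shows inhibition, whatever ERK does. Do not increase the dose just to force phospho-ERK down.
2. Repeat with harvests at about one hour and at the endpoint, giving each its own vehicle control. An endpoint alone cannot distinguish an immediate rise from suppression followed by rebound.
3. For both kinases, compute treated phospho/total over vehicle phospho/total, and apply two-sided tests.
4. If the early and late directions differ, add intervening harvests and compare closure across those intervals.
5. Follow up an increase with several doses and an unrelated inhibitor or knockdown. Agreement supports an on-target effect, although it does not prove that feedback was lost.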